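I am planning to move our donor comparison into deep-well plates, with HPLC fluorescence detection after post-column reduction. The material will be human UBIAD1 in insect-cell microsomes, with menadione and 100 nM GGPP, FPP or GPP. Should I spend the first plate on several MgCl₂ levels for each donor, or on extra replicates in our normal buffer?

I want the separate series. Whatever the detector, added magnesium suppresses the GGPP reaction in these microsomes and boosts the shorter donors, so extra replicates would only make a tilted ranking more precise. Labs don't all see the same response, and purified enzyme from yeast, at 10 µM GGPP, benefits from magnesium and a lower pH. I'll therefore check ours at both pH 7.0 and 8.5. Each donor gets wells at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and GGPP stays unsupplemented unless its own curve rises.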